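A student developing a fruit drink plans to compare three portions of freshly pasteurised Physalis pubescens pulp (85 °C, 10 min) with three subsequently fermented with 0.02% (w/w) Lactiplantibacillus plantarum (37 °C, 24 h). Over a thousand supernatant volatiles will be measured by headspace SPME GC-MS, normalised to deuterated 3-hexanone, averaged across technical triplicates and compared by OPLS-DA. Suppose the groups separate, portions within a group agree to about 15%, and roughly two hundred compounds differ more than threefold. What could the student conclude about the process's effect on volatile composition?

The obvious reading is that the fermentation step substantially changes the pulp's volatile composition. Overfitting could in principle undo this, because OPLS-DA, given six labelled samples and over a thousand variables, can separate even random data. The score plot alone therefore carries little weight.

The fold changes, however, come directly from the measurements. With 15% variation and three portions per group, the standard error of a difference is roughly 0.12 on a natural log scale. A threefold change is 1.1, or about nine standard errors. Even allowing for so few replicates, chance would give only around one result that strong per thousand compounds, whereas the student has about two hundred. Fitting noise cannot account for that.

The straightforward conclusion holds. Fermenting this pulp with L. plantarum for 24 hours at 37 °C produces a large, consistent change from its freshly pasteurised state, shifting the relative headspace levels of roughly two hundred volatiles more than threefold.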